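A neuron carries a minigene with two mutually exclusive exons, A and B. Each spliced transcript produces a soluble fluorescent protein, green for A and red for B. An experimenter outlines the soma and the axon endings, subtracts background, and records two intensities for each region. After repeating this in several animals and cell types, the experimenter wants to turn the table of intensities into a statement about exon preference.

Start with what produces an intensity: the amount of fluorophore in a region, multiplied by the signal detected per molecule. Call the local molar ratio of B reporter to A reporter q, and the detection efficiency of red relative to green k. The measured red/green ratio is R1 = kq.

Having one nucleus does not guarantee having one q. In motor neurons of fly larvae, the dominant exon's reporter can be still more dominant at terminals. Maturation or pH could also make k vary with location. Each compartment thus has two unknowns of its own, and cell types must be compared within a compartment.

To get a second equation, build the reporter with B green and A red. Use EGFP and mRFP1, since either can sit upstream without introducing stops when read out of frame. Image at unchanged settings, avoiding red aggregates. This construct's green/red ratio is R2 = q/k. Multiplying and dividing the equations gives:

q = sqrt(R1 × R2)

k = sqrt(R1/R2)

Solve these separately for somata and terminals, and verify that k is similar across cell types.

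Next, define D = log2[(B/A in terminals)/(B/A in somata)] for each animal, and average within each construct. If s is the log2 change in q between compartments and c is the log2 change in k, then D1 = s + c and D2 = s − c. Hence:

s = (D1 + D2)/2

c = (D1 − D2)/2

A pure color effect gives opposite signs, while a shift tied to the exon gives matching signs.

The algebra assumes no added light. Neighboring somata or faulty background subtraction can mimic s, so repeat with sparser labeling and other background estimates. Test s in both directions, because support comes from a single gene and some reporters show no shift. Finally, q counts accumulated reporter and reveals no mechanism. Native isoform abundance and location need endogenous RNA measurements or isoform-specific tags.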